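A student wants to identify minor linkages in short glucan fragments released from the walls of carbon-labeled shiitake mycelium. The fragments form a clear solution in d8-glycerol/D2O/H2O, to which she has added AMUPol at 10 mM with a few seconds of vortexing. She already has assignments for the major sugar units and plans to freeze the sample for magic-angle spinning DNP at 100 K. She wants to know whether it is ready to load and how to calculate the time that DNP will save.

Rejecting this sample because it was only vortexed would be a mistake. Polarization starts at the radical and spreads a limited distance, so enhancement requires radical near the sugars. Intact mycelium can fail that condition, which is why it is ground in the radical solution for 10–15 minutes. These fragments are dissolved, so mixing already places radical among them. Load the sample as it is.

Measure ε = I(on)/I(off) on the anomeric peaks. Signal-to-noise grows as ε√t, so matching a microwave-off spectrum that takes time t requires only t/ε².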